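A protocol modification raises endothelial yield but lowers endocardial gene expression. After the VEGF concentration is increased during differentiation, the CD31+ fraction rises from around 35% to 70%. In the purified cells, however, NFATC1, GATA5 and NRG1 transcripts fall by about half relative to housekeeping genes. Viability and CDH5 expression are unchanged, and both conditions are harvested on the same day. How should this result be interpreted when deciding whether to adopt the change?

Hold off adopting the change if you need endocardial cells. Higher VEGF has most likely added ordinary vascular endothelium, diluting the endocardial population. Twice the CD31+ fraction with half the marker expression is just what you would see if endocardial output had not changed, assuming similar total cell numbers. Stable CDH5 is no reassurance, since both types express it.

To separate the possibilities, count cells and stain for NFATC1 and GATA4 alongside CD31, or use RNA FISH, in three paired differentiations. Score total NFATC1, because VEGF itself drives it into the nucleus.

- A smaller proportion of equally bright cells indicates dilution. The change then helps only if absolute endocardial numbers rise and you can enrich them. To count and enrich them, try sorting live CD144+ cells into LEPR+ CLDN5− (endocardial, including valve) and CLDN5+ (vascular), using antibodies against extracellular epitopes. This gate isn't widely validated, so check both fractions by qPCR.
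- Uniformly dimmer cells suggest weaker specification. Try an intermediate dose, or raise VEGF only after specification.
- Expression that recovers two to four days later suggests delayed maturation, so a later harvest may preserve the gain.

Run the original, midpoint and high doses plus a late increase, and confirm that two or three reference genes are stable, since a twofold difference is only one qPCR cycle.

Choose on endocardial cells per input iPSC, purity and function, such as EndMT in response to BMP2/TGFβ2. If nothing beats the original, keep it. For generic endothelium, the higher dose is a reasonable choice.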